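When two properties feed one score, a difference in either can be mistaken for a difference in the other. Super-resolution microscopists meet this when correlating the positions of two proteins. A scarce protein gives a weak, speckled image, which probably lowers the correlation, so a change in amount can resemble a change in location.

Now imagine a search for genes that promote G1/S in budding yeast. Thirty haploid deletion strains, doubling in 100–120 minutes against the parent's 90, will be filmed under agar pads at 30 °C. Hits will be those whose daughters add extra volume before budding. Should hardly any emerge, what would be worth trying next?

As abundance affects the microscopist's correlation, growth rate affects added volume, and every one of these mutants is slow. Log gain is specific growth rate multiplied by time. A daughter doubling in 120 minutes could linger a third longer than her wild-type counterpart and show exactly the same gain. Real delays would vanish.

The microscopist may need different imaging, but here the same movies will serve. Wild-type daughters of a given birth size happen to keep nearly the same G1 duration at doubling times of 86–124 minutes, making time the fairer score if mutations slow growth as poor food does. Sort at least 100 daughters per strain into ten birth-size bins shared with the parent, and average the differences in median G1 minutes. Retest the delayed strains with 300 daughters.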